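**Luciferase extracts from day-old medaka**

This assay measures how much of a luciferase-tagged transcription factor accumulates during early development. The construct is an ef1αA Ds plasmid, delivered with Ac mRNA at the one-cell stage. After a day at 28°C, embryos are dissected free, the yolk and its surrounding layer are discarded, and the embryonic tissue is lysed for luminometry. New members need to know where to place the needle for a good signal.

Yolk injection of an ef1αA plasmid roughly triples yield when eggs are lysed whole, because protein made outside the embryo is collected too. Here only embryonic tissue reaches the tube, so the standard route is correct.

1. Turn the cell toward the needle and inject its cytoplasm, since material passes poorly from medaka yolk into the embryo.
2. Dissect cleanly at one day, so that the reading represents embryonic cells.
3. Read luciferase against similarly dissected uninjected embryos to establish the background.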